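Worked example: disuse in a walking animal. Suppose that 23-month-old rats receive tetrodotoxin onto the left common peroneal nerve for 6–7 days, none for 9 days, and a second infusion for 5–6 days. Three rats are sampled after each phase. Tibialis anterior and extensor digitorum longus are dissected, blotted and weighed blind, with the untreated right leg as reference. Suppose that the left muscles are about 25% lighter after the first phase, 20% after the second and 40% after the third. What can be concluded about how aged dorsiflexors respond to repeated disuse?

Tetrodotoxin reversibly blocks sodium channels, stopping nerve impulses while leaving the axons intact. At the common peroneal nerve it silences the dorsiflexors but spares the calf muscles, so the rat keeps walking with a dropped foot. Comparing left with right controls for body size and for changes affecting the whole animal.

Might the right leg grow from extra work and exaggerate the deficit? Extra weight falls mainly on the plantarflexors, whereas these two muscles chiefly lift the foot during the swing phase. The right muscles would need to grow by a third in a week to create the first difference alone, which is implausible in an old rat. They are a reasonable reference.

The left muscles therefore stand at about 75%, 80% and 60% of reference mass. The first block removes a quarter of their mass. Nine days without drug restores only about a fifth of that loss, and with three different rats at each stage, this small gain may be indistinguishable from none. The second block takes them from 80% to 60%, which is again a quarter of the starting mass. It does so in about a day less, but groups this small cannot establish a faster rate.

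Aged dorsiflexors thus atrophy quickly, recover little within nine days and lose a similar proportion when silenced again. Repeated disuse leaves a deeper deficit because the second loss adds to one that was never repaired.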